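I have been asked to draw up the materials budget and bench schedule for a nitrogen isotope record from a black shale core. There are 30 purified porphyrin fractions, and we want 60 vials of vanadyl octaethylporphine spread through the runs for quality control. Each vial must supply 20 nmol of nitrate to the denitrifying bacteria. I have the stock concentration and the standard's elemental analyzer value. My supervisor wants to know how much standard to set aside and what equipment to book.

Most people would start by borrowing a published yield for persulfate alone, around a tenth, and then either budget tenfold extra pigment or book an ultraviolet lamp for every vial. But that yield belongs to a less alkaline recipe. With plenty of base, this standard converts almost completely without irradiation, however insoluble it looks. My padded vials would hold about 200 nmol of nitrate.

Too little hydroxide is the likely explanation, though it is unproven. Decomposing 0.05 M persulfate uses about 0.1 M hydroxide, so I want a generous reserve.

I will therefore dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL, giving 0.05 M and 0.5 M. At four nitrogens per molecule, each vial needs 5 nmol of pigment. Sixty vials need 300 nmol, or about 0.18 mg, plus some for setup.

I will dry the aliquots completely in combusted vials, add about 1 mL of reagent, cap tightly, and autoclave, starting with 55 minutes at 120°C. After measuring nitrate by chemiluminescence, I will calculate yield as (nitrate − blank)/(4 × pigment), all in moles. A low figure sends me to check the alkalinity first.

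The case for skipping irradiation rests only on pure standards in one laboratory. My first batch will therefore include splits with and without six hours of ultraviolet exposure in dichloromethane before drying. If yield and δ15N agree, the remaining standards can skip it, apart from any that track the shale procedure. The shale fractions keep their lamp time until their own splits agree.

Blanks will follow both routes, with solvent volumes kept small because solvent can supply most of the blank nitrogen. I will look for standards within about 0.4‰ of the elemental analyzer value.

My request is 0.25 mg of standard, autoclave and analyzer time for everything, and lamp time for the shale fractions, their controls, and the splits.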